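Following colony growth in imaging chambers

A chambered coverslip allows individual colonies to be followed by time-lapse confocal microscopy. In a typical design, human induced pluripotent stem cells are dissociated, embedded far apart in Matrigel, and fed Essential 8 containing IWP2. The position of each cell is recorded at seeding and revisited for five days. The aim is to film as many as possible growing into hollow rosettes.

Include 1% (w/v) serum albumin and 10 µM Y-27632 in both the cell suspension and the overlay. Essential 8 lacks albumin, and many isolated cells in gel die with ROCK inhibitor alone, wasting the recorded positions. Together, the additives give survival comparable to 10% CloneR, which can replace them. Remove albumin after 24 hours, retaining Y-27632 initially and IWP2 throughout. Evidence is limited and results differ between laboratories, so before filming, compare day 5 colony counts in triplicate chambers given each additive alone, both, or CloneR.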